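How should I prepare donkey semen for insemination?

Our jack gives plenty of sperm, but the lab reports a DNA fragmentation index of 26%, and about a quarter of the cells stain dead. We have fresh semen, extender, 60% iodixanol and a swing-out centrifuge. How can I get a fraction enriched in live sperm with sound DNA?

Best answer: The usual spin onto 40% iodixanol collects good and bad cells together. In stallions, dead and DNA-fragmented sperm float on 40% too, and the separating concentration is about 30% (1.163 g/ml).

Mix extended semen 1:1 with your stock to reach 30%. Sandwich 2 ml between 2 ml of 40% below and 2 ml of 20% above. Spin at 1,000 × g for 20 minutes and take the 20%/30% interface.

Donkey sperm may differ, so measure fragmentation and viability in every band, and adjust the densities until damage collects lowest.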